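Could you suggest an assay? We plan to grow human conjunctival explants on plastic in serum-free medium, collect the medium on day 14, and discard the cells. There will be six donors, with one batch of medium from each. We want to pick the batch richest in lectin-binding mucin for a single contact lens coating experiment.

You would be taking one late measurement of something that cells stockpile. That misleads when the amount is used to infer current production, because a stock can outlast its supply. These outgrowths can still stain and release mucin after MUC5AC mRNA is undetectable, possibly from leftover stores. A claim about synthesis would therefore need mRNA, full-size protein, and stored and secreted mucin followed over time against fresh donor cells.

Your lenses, however, will meet only what is already in the tube, and its date of manufacture can't change which tube holds most. Collect equal volumes over equal intervals, run a UEA-1 enzyme-linked lectin assay, and take the batch with the highest concentration.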